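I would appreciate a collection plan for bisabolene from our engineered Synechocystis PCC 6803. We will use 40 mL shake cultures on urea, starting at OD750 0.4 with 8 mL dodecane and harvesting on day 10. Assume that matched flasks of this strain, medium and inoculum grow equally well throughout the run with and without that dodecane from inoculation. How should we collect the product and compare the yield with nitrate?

A hasty plan would see urea and dodecane together and postpone the overlay, leaving the first days without a trap for no gain in growth. That precaution belongs to cases such as dilute Cyanothece PCC 7425 newly moved from nitrate to urea, where immediate dodecane lowers growth and limonene recovery, and a 72-hour wait eases the loss. On your premise, matched flasks grow equally well with and without solvent. There is no growth penalty for a delay to avoid, so follow the usual procedure.

1. Wash the starter cells twice in nitrogen-free medium so that carried-over nitrogen does not blur the comparison.
2. Inoculate replicate 40 mL cultures at OD750 0.4. Keep the medium, urea feeding, light, temperature and shaking the same as in the matched flasks.
3. Prepare nitrate cultures in parallel, giving 2 mM nitrate for every 1 mM urea, since each urea molecule supplies two nitrogen atoms.
4. Add 8 mL dodecane to each flask straight away.
5. Follow OD750 by sampling beneath the solvent. Avoid droplets, which scatter light, and record the volumes you remove.
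6. On day 10, let the phases separate, collect the dodecane and spin out any emulsion. Measure bisabolene by gas chromatography against standards in the same solvent, with an internal standard in every vial.
7. Multiply the concentration in dodecane by the ratio of solvent volume to culture volume. Your starting ratio is 8/40, or 0.2, which you should correct for any appreciable withdrawals.
8. Report the mean and spread for each nitrogen source as milligrams per litre of culture, with the growth curves beside them. A per-cell figure alone can conceal a difference in biomass.

Revisit the timing if you later change the strain, medium, solvent or starting density. For this run, put the dodecane on at inoculation as you intended.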